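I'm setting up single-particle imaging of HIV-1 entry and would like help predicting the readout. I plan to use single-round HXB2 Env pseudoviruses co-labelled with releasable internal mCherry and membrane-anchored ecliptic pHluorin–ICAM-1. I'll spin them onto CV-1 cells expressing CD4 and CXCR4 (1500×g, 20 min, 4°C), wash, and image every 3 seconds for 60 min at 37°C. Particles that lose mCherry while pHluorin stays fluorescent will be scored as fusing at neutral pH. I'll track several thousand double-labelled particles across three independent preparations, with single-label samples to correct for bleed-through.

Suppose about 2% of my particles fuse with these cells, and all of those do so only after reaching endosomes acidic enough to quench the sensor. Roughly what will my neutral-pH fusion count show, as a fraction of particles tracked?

Your scoring rule detects loss of content from a particle at neutral pH, and fusion is only one way for that to happen. A virion whose membrane ruptures on the cell surface also loses mCherry while keeping its pHluorin signal. Nothing in the design separates those events, since single-label samples only correct bleed-through.

The real fusion events in your scenario should contribute essentially nothing. Those particles turn dark in the green channel first and lose mCherry afterwards, so your rule excludes them. Whatever you count will therefore be background.

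Could that background be large enough to matter? Releasing a 27 kDa protein takes a hole several nanometres wide, so most particles will hold their content. However, you are watching thousands of labelled, centrifuged virions for an hour at 37°C, and only 2% fuse at all. If just one in 200 ruptured, you would score 25 events among 5,000 particles, against 100 real fusions. That would suggest that a fifth of all fusion occurs at neutral pH when none does. Gradual bleaching is easy to reject, but a rupture can empty a particle between two frames, just as a fusion pore can. Three preparations would simply reproduce the artefact.

I would expect a small but nonzero count, plausibly a few tenths of a percent of tracked particles. That is only a rough estimate, because the rate depends on the preparation and has to be measured.

Image the same preparations with a fully inhibitory concentration of a fusion blocker such as T-20 or C52L, tracking similar numbers of particles, and ideally include particles lacking Env. Count only the excess over the inhibited control as neutral-pH fusion. Under your assumption, the counts with and without inhibitor should be about the same, leaving a corrected value indistinguishable from zero.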